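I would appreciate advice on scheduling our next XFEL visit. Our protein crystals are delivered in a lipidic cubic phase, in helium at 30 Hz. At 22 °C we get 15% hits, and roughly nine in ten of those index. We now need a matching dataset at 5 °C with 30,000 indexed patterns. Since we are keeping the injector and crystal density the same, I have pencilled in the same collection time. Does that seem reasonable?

You may need considerably less time. Cooling can stiffen a cubic phase so that it comes out wider and accumulates in lumps instead of breaking away under the pulses. Each shot passes through more sample, which can roughly double the hits with no change of nozzle.

1. Confirm that your lipid is cubic at 5 °C. Monoolein can crystallize below about 17 °C, while some isoprenoid lipids hold to about 0 °C. If yours crystallizes, this plan does not apply.

2. Film the interaction point at both temperatures with the beam on. This matters most, because offline extrusion misses the response to the pulses. Average dozens of diameters per temperature and take the cold-to-warm ratio, r.

3. Convert the warm hit fraction H to crystals per shot with λ = −ln(1 − H), which gives 0.16. Predict cold hits from 1 − exp(−rλ). For illustration, r = 2 gives 28%. The prediction is rough and may run low, so replace it with a pilot value.

4. Calculate the single-crystal share of hits, −(1 − H)ln(1 − H)/H. It would slip from 92% to 85% in that illustration, so expect indexing to slip too. A much larger fall suggests false hits or damaged crystals.

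5. Schedule by indexed frames per collected frame. Here that would rise from about 0.14 to 0.23, cutting uninterrupted collection from about two hours to about 70 minutes. If overlaps dominate, use multi-lattice indexing before dilution, since single-crystal yield only peaks near 63% hits.

6. Inspect unindexed hits for multiple lattices, and merge equal numbers of warm and cold patterns to compare quality. A diffuse band near 4.6 Å shows fluid chains without proving a cubic phase. Sharp wide-angle rings mean crystalline lipid or ice.

Support for this behaviour is narrow, so keep your original slot until the pilot confirms the gain. Measure again if you change the medium or pulse conditions, or move to vacuum.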